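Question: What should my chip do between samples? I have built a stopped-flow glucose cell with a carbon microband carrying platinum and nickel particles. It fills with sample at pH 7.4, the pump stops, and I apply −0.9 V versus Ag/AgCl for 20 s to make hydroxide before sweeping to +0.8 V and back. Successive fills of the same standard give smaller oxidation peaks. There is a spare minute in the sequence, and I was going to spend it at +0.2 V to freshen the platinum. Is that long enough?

Best answer: Falling peaks like these probably arise because each sweep leaves product on the nickel. Your platinum mainly supplies hydroxide, while NiOOH converts glucose to gluconolactone. That hydrolyzes to gluconate, an anion thought to cling to oxidized nickel. A treatment chosen for platinum therefore targets the wrong metal, and even 0 to +0.2 V can make reuse worse.

Spend your spare minute at −0.2 V instead. After the return sweep, leave the pump off, hold that potential for 60 s in the same liquid, and then flush. Only then apply the next −0.9 V pulse. That pulse cannot double as the cleaning step, possibly because it drives further reactions of whatever is still adsorbed.

The mechanism is unproven and the best setting may differ on a microband. Repeat your top standard on separate chips with no hold and with holds around −0.2 V, and keep the setting whose raw peak currents drift least. Finally, check that a buffer fill returns to baseline and that a known glucose addition is recovered.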